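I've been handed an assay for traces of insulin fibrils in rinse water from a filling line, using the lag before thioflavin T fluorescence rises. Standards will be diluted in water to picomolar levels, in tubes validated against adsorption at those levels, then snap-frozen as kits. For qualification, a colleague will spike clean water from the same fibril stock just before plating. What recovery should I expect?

Most people would fear losing such dilute standards to the walls, but the tubes are validated for that.

What remains is that the kits pass through ice and the spikes don't. A lag reflects how many sites can recruit protein, so two tubes holding equal mass can disagree if one has been treated in a way that breaks up its particles.

I know that recombinant alpha-synuclein fibrils frozen in water can have much shorter lags after one thaw, and shorter still after five, especially when dilute. Breakage is a plausible but unproven reason. If insulin behaves similarly, my kits will run early and recovery will fall below 100%, worst at trace levels. A dirty rinse could then pass as clean. That's a suspicion, and I have no figure for its size.

To settle it, I'll run complete series after zero, one and five freezes side by side, with unseeded controls, in three independent experiments. I'll compare both lags and slopes, because one offset can't repair a tilted curve. Until then, I'll calibrate with fresh dilutions of single-use concentrate.

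Whatever I find will apply to water alone. Alpha-synuclein seeds in cerebrospinal fluid aren't noticeably changed by freezing, yet the fluid itself can quicken or inhibit them, varying by laboratory, and donors differ too. If I'm sent anything besides water, I'll spike one dose into blanks from several sources and treat comparisons across sources as approximate.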